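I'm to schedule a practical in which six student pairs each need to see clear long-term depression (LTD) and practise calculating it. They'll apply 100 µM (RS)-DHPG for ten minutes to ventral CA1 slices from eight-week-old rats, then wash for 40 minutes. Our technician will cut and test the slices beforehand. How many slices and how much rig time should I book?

Beginners' dissections would be the natural worry, but the technician is supplying tested tissue.

There's only one concentration here, the customary one. That causes trouble when its effect is taken for the most a system can do, since the response may keep growing at higher doses. Indeed, 100 µM gives only about half-maximal LTD in adult rat CA1. Finding the maximum would mean booking a series to 1 mM, plus 3 mM for dorsal slices.

But these students only need a dependable depression to measure, and 100 µM is suitable for that. Ventral responses should fall by roughly half, which is easy to see.

I'll keep the dose. Twenty minutes of baseline, ten of drug and forty of washout make seventy, so I'll book two hours per rig and twelve slices, giving each pair a spare.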